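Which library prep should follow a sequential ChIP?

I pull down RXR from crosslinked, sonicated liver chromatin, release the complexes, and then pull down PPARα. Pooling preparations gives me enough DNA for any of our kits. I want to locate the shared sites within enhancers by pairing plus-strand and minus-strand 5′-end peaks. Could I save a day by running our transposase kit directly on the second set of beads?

Spend the extra day and ligate. After the second IP, elute, reverse crosslinks, purify, end-repair, A-tail and add adapters with T4 DNA ligase. Even after two pulldowns, your fragments span the bound site, with plus-strand 5′ ends to its left and minus-strand ends to its right. Peak pairing depends on that. On-bead tagmentation scatters both strands' ends onto both sides and can favor longer fragments, which blurs positions. The evidence covers few factors, so check your own strand profiles around isolated motifs, using a 2 kb window to reveal shoulders.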